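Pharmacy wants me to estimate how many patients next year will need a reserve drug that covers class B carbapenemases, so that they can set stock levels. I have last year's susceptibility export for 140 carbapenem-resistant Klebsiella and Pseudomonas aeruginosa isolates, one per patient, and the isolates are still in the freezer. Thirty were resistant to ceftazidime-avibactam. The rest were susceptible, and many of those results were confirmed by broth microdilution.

First I need NDM, VIM and IMP PCR on all 140, including the susceptible ones. Some isolates with a working class B enzyme test susceptible at the zinc levels of ordinary media, even by microdilution, so starting from the thirty could leave pharmacy short. I cannot borrow a correction factor, because the hidden share of carriers varies between collections, from none to roughly a quarter. Susceptible carriers will get an EDTA-modified carbapenem inactivation test, since some may have broken genes. I will forecast from active producers and list unresolved carriers separately.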